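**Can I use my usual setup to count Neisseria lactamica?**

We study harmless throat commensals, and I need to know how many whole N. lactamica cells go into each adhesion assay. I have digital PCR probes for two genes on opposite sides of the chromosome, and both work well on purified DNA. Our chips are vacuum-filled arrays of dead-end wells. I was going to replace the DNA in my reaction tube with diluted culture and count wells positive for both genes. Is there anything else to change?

**Best answer:** Yes, change the order to culture, then PCR mix, then oil. Your organism's relative, the gonococcus, can lyse in PCR reagents. If yours does so in the tube, its chromosome fragments spread across the chip and you lose double positives, possibly even with fast pipetting. Lysis inside a well keeps both genes together.

First make sure a second fill causes no washout. Dilute in fresh, PCR-compatible medium to around one cell per ten wells. For a 12 µL array, draw in 2.5 µL of suspension, then 8 µL of reagents containing 5 µL of 2x master mix. Seal straight away and start with 10 minutes at 95°C.

Mean cell occupancy is ln[q0/(qA × qB)], using the fractions of wells lacking both signals (q0) or each signal (qA, qB). Divide by suspension volume per well and multiply by your dilution.

This approach comes from cultured gonococci, so I can't promise how much it gains for your species. Compare both loading orders with plate counts over several dilutions. More singles in the suspension than in its supernatant suggest handling damage.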